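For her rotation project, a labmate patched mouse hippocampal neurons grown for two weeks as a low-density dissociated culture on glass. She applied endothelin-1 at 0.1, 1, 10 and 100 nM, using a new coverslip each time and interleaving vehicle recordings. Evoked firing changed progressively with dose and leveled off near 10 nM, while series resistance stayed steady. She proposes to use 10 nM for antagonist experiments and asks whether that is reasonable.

Yes, she can go ahead with 10 nM. Nanomolar endothelin-1 causes trouble in acute slices, where surviving blood vessels constrict and disturb the recording, so that lost spikes can pass for inhibition. That is why slice work stays near 200 pM. Her neurons are dissociated and attached to glass, with no vessels to pull on them, and the slice ceiling does not apply.

Choosing a near-maximal concentration from her own curve is the appropriate approach. She should compare vehicle, endothelin-1 alone, each antagonist alone, and each antagonist with endothelin-1. BQ-123 tests ETA and BQ-788 tests ETB, and each should be applied beforehand at a concentration sufficient to compete with the peptide while remaining selective. The antagonist-only groups will show whether blockade changes baseline firing.

She should keep the current steps and exposure times identical across groups, measure firing frequency and threshold current, and continue monitoring series resistance. Repeating the work in independent cultures will support a conclusion about which receptor mediates the response in this preparation.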